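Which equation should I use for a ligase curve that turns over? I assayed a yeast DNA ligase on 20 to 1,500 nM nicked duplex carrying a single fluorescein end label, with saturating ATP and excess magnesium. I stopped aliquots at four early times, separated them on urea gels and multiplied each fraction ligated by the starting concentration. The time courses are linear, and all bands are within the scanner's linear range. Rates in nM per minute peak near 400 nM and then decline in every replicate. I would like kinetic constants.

Fit the usual substrate-inhibition model, v = Vmax[S]/(Km + [S] + [S]²/Ki).

The first thing to ask about such a downturn is how the product was detected. When rates come from a molecular beacon brightening in real time, the fluorescence can lag at high beacon concentrations. Apparent rates then fall although the enzyme has not slowed, so you would restrict the series and check the decline on a gel.

Your measurements already come from gels. You stopped the reactions and physically separated a quencher-free product, so there is no beacon response to be delayed. You also converted fractions into amounts, which matters because the fraction ligated falls with ordinary saturation. There is therefore no reason to discard your upper concentrations.

Use nonlinear regression on all the replicates from 20 to 1,500 nM, and compare the residuals with those from a plain Michaelis–Menten fit. Calculate kcat = Vmax/[E]. Report Km, kcat and Ki with confidence intervals, since these parameters can trade off against one another when Km and Ki are close.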